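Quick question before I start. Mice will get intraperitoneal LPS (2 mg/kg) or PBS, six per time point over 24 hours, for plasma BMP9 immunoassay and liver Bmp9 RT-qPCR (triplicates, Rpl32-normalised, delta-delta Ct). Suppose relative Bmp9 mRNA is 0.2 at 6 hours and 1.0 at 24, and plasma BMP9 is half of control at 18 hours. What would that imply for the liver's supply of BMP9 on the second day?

It would suggest that the liver's supply is recovering on day two, with plasma BMP9 probably following. The message falls by 80% but is back to control by 24 hours. Protein has to be made, secreted and accumulated, so a low plasma level at 18 hours fits a lag behind that dip.

Could LPS just be suppressing liver transcription generally? Normalising to Rpl32 wouldn't fully exclude that, since a stable reference transcript can outlast a short-lived one. But that would only change why Bmp9 fell. Either way, the template for making BMP9 has returned. Your sampling ends at 24 hours, so the plasma rebound remains a reasonable prediction.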